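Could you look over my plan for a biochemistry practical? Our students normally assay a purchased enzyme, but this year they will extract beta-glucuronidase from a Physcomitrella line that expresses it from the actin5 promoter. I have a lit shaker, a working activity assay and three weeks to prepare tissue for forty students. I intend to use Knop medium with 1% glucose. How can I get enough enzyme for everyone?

Leave out the glucose. Over three weeks in the light, 1% glucose or sucrose could cost you most of the enzyme, and glucose is unlikely to add tissue. Auxin encourages caulonema filaments as sugar does, but can increase product. Grow three sugar-free flasks with 10 µM 1-naphthaleneacetic acid, an auxin, and three without. Assay them through to class day, and choose the treatment and culture age with the highest activity per gram multiplied by harvested fresh weight. The sugar evidence covers only one protein, so add glucose flasks alongside if you want to check yours.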